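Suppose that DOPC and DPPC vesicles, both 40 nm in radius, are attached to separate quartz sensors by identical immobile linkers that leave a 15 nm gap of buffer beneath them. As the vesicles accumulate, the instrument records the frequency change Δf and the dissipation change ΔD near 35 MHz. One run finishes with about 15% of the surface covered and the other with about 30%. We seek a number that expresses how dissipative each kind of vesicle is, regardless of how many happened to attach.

Let θ denote coverage. Each added vesicle shifts the frequency about equally, giving

|Δf| = Aθ.

Dissipation does not add so simply, because the flows around tethered vesicles interact over long distances. Its approximate empirical form is

ΔD = Bθ^0.85.

Substituting θ = |Δf|/A eliminates coverage:

ΔD = a|Δf|^0.85, where a = B/A^0.85.

Hence a is the number we want. By contrast, the conventional ratio is

ΔD/|Δf| = a|Δf|^−0.15.

It gains about 40% with every tenfold drop in binding and approaches no constant at measurable coverage. A linear intercept therefore reflects the interval fitted and cannot represent an isolated vesicle.

Taking logarithms supplies the procedure:

ln ΔD = ln a + 0.85 ln |Δf|.

The equation allows no offsets, so measure both shifts from the moment before attachment. Using binned points well above noise, test that both lipids give a slope near 0.85. The mean of ln ΔD − 0.85 ln |Δf| then estimates ln a. Since the units of a depend on the exponent, unequal slopes require comparing ΔD at a common |Δf| instead.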